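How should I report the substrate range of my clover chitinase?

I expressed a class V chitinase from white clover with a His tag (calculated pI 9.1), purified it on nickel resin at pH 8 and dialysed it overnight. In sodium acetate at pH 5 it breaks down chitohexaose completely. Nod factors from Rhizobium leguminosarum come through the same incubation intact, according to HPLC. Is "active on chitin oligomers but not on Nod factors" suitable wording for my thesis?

Hold off on that sentence. Your workflow can leave a chitinase active on oligomers yet apparently inactive on Nod factors that it is able to cleave, so the chitohexaose result cannot vouch for the negative. Assay pH and instability near the pI are both plausible culprits. Since the decisive one is unknown, change extraction, handling and assay buffer together.

1. Lyse new cells in cold 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5. Bind to nickel resin and wash with the imidazole raised to 20 mM.
2. Elute in 1.5 resin volumes of the same buffer with 600 mM imidazole, readjusted to pH 7.5.
3. Without delay, mix in an equal volume of glycerol and bring the pH to 7.0 with 500 mM sodium acetate, pH 4.0. That takes about 0.47 volumes, but rehearse on buffer alone.
4. Estimate the concentration on a gel against BSA and use the protein fresh. Drop the dialysis, because strong dilution into the reaction lowers the imidazole enough.
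5. Set up 100 µL containing 25 mM potassium phosphate at pH 7.0, 0.5% DMSO, 10 µg/mL BSA, 60 µM Nod factor and 0.25 µg/mL enzyme. Leave it for 12 hours at 37 °C beside an identically handled empty-vector sample.
6. Extract with 100 µL of n-butanol, dry the top layer and take it up in a little DMSO.
7. Run it on C18 in 35% acetonitrile with 40 mM ammonium acetate, and identify new peaks, such as lipodisaccharides, by mass spectrometry.

If the substrate still survives, test one fresh batch at pH 5, 6 and 7, add more enzyme while controlling for imidazole, and try differently decorated Nod factors. The recipe has only been shown to work for a single enzyme, and some relatives do fine at pH 5. Should everything stay negative, write "no cleavage detected" and give the conditions.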